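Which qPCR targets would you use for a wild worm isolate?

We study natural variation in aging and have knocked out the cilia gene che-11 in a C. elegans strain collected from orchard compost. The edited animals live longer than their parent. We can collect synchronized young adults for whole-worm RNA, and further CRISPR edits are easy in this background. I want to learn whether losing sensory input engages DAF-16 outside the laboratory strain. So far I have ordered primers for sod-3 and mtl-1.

Order primers for DAF-16-repressed genes too. A sensory mutant can need DAF-16 without inducing either of your reporters. In young daf-10 adults, most of the DAF-16-like signature consists of lowered transcripts, so your present panel risks a false negative.

1. Build the panel around dod-24, dod-17, C32H11.4, ZK6.11, T19D12.4 and T24B8.5. Plan to detect falls of about two- to fivefold, and check the primer sites in your isolate.

2. Add sodh-1 as a less certain induced candidate. Keep sod-3 and mtl-1 with a daf-2 positive control, but do not require them to rise in your knockout.

3. Use several reference genes and at least three biological replicates. Calculate ΔCt as target Ct minus mean reference Ct, and log2 fold change as parental ΔCt minus mutant ΔCt. Average the two classes separately. A coherent fall in repressed targets is consistent with activation even if nothing rises.

4. Establish the cause genetically. Many of these genes respond to microbes, so feed all strains identically. Several also need DAF-12 for repression in daf-10, but dropping them could remove your best signal. Make daf-16 and daf-12 nulls in your isolate and compare each che-11 double with its single null. Call a change DAF-16-dependent only if it shrinks without daf-16, with a significant interaction in a two-way ANOVA on ΔCt.

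5. Since your mutant is uncharacterized, profile it genome-wide too. Use hypergeometric tests to compare raised and lowered genes separately with several independent DAF-16 lists, plus DAF-12 and pathogen-response lists. Chance overlap is nK/N for n changed genes, K targets and N measured genes. Confirm new markers by qRT-PCR.

6. Test whether each null suppresses the longevity, because a factor can control transcripts without controlling lifespan.

This panel rests mainly on one daf-10 allele at one age, and perhaps fewer than half of the changes will carry over, so revalidate each marker. Whole-worm RNA can also miss induction confined to one tissue.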